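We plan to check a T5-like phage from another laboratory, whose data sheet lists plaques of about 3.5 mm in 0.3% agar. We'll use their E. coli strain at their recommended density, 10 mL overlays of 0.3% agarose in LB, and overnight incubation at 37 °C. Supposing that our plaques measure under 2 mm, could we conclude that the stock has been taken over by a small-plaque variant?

A difference in host would be the usual objection, but you have matched both strain and density. What you haven't matched is the material through which the thing you measure has to grow.

Two gels of equal percentage can differ in strength, and the stronger one tends to give smaller plaques, probably because particles move through it less freely. Your agarose sets more firmly than their agar, so an unchanged phage could easily give you plaques under 2 mm. You might discard a good stock as a variant.

For all its purity, agarose at 0.3% can halve plaque width and lose about a third of the count. Plate the stock in ordinary bacteriological agar, at 3 g per liter of broth over a 1.5% agar base, before judging its plaques. If you also want a titer, run the same dilutions in 0.2% and 0.5% agar, since conventional overlays of 0.5–0.75% can read severalfold low. Accept the 0.3% count if softening to 0.2% adds no more, and compare only the 0.3% agar diameters with the data sheet.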